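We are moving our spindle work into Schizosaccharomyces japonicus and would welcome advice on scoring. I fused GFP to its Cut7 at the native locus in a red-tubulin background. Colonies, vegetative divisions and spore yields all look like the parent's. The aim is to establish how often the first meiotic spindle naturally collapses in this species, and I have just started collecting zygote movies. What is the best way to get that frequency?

Count collapses with Cut7 untagged. In S. pombe, tagged motors can pass your checks yet partly fail in meiosis I, and weakened Cut7 produces the very collapses you want to count. That sensitivity is not established in japonicus, so test it.

Image parent and fusion strains during meiosis I, mitosis on the mating pad and mitosis in rich medium. Compare collapse, monopolarity, length and timing separately for assembly, metaphase and anaphase. Keep fusion data only where they agree, remembering that no failures among n cells still allows a rate near 3/n.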